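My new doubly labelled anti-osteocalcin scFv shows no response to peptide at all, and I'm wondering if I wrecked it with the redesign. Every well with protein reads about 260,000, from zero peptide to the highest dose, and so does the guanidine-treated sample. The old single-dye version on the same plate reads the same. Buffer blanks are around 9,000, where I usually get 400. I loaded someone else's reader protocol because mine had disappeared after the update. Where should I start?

Start with the gain, because the detector is almost certainly saturated. Some readers top out at 260,000, your blanks are over twenty times higher than usual, and even the old probe reads the same. This plate says nothing against your redesign yet.

1. Check that the borrowed protocol has the right excitation, emission, bandwidths and top or bottom optics for your dye. An old results file may list your original settings.
2. Lower the gain until the brightest well, probably guanidine or top peptide, reads about 70% of maximum. Blanks should fall back to the hundreds.
3. Reread the same plate at that fixed gain, or set up a fresh one if it has dried down. The saturated readings can't be rescued.
4. If wells still hit the ceiling, dilute one tenfold and recheck your stock concentrations. A twofold dilution series should halve the blank-subtracted signal at each step once you're in range.

Then use the old probe as your positive control. If it responds and the new one stays flat, look at the guanidine well. Strong brightening means the dyes are quenched but peptide isn't releasing them, so check binding by ELISA. Little brightening points to free dye, incomplete labelling or poor quenching, and a fluorescence scan of a gel is the first check.

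Save the working protocol under your own name and export a copy before the next update.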